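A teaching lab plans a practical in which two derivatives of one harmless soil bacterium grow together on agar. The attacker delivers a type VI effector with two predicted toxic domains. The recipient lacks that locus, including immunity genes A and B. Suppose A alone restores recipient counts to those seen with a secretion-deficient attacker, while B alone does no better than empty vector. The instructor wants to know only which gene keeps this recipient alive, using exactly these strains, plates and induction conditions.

Give the recipient gene A, taking the sibling competition at face value.

**1. Which comparison supports that choice?**

The secretion-deficient attacker shows how many recipients survive without type VI attack. Gene A brings survival up to that baseline, while B adds nothing over empty vector. A is therefore sufficient in this mixture.

**2. When would the same counts be misleading?**

They would mislead someone who concluded that B is useless or that one domain is inactive. In Aeromonas, a secreted domain is known to spare siblings lacking immunity although it can intoxicate E. coli. Assigning such a pair means confirming secretion, showing toxicity in a second species, and mapping there with stronger induction and an attacker lacking other antibacterial effectors.

**3. Does the instructor need that additional work?**

No. The question concerns only this recipient under the very conditions tested. Whether the other domain is inactive, resisted or delivered too sparingly, A still gives full protection, and activity against another species would not alter that. Run the practical with A.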